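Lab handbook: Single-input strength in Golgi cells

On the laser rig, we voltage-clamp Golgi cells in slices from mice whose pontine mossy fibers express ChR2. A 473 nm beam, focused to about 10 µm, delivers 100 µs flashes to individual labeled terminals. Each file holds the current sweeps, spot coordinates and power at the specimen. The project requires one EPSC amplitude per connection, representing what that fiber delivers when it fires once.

These currents begin with light opening channels in the terminal itself. Strong photocurrent depolarizes it quickly. Weak photocurrent probably does so slowly, admitting less calcium and releasing only about one vesicle. Successes collected at 50% failures can therefore be two- to threefold too small.

1. **Find an isolated responsive spot and run an energy series.** Start below threshold and record 80–100 trials per level, calculating energy as power × duration. Repeat for every terminal, because requirements can differ about twentyfold.
2. **Search at least 10 ms after each flash.** A narrow window misses small, delayed events.
3. **Plot failure rate, success amplitude, latency and jitter separately.** Jitter is the SD of latency. An overall average cannot distinguish more frequent events from larger ones.
4. **Fit a sigmoid to mean response against energy.** Dividing energy by the half-recruitment value makes sites comparable.
5. **Measure only on the plateau.** This step matters most. Average successes at the lowest energy where amplitude and failure rate have both leveled off, with roughly 1–2 ms latency and 0.1–0.2 ms jitter. Some failures may persist. Growth just above threshold can come from one terminal, whereas a further step beyond the plateau suggests another fiber.
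6. **Avoid extra energy.** ChR2 saturates at the beam center while the activated area keeps widening.
7. **Move the spot in 2 µm steps at the working energy.** Responses should disappear within about one spot diameter. This is your evidence of isolation.
8. **Compare with miniature and electrically evoked currents, and confirm block by TTX.** The comparisons are needed because sodium channel dependence alone does not prove normal release.

The evidence is narrow, labs disagree, and the mechanism is inferred. Treat these values as guides, and check the curve again if you change the opsin, pulse length or illumination site, or add potassium channel blockers.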